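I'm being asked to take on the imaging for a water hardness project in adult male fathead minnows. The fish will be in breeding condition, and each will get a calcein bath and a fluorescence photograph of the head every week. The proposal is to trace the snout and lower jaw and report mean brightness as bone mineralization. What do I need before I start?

A quick tracing could report skin changes as bone changes. These males have keratinized breeding tubercles, and such caps can take up calcein and lose their staining overnight, which no baseline subtraction would fix. I don't know whether minnow caps do, so I'll stain a few fish per group and look from below and sideways at my bone settings, repeating in two weeks if nothing superficial glows. If tubercles glow and omitting them meaningfully changes the values, I'll first try measuring one region that stays clear of them and their glow in every fish and session.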